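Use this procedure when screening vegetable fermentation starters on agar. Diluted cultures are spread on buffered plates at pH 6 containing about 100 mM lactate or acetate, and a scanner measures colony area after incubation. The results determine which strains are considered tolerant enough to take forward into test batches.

1. Pour each acid and acid-free agar with 0, 10, 50 and 100 mM buffer at matched pH. Buffer that seems harmless alone can strengthen or reverse acid effects. Evidence on agar is lacking, so check with three independent cultures.

2. Omit sodium top-ups, because they raise ionic strength and might increase inhibition.

3. Divide colony area by the acid-free area at each buffer level. Shifting ratios suggest an interaction.

4. Measure final surface pH, since drift also shifts ratios. Use the weakest adequate buffer, and report disagreeing levels separately.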